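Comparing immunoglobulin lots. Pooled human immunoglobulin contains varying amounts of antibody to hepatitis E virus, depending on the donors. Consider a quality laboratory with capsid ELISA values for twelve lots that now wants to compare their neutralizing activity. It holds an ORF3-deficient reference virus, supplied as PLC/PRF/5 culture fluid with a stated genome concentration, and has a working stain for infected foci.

Most analysts would dilute the reference virus to a set genome count and add the immunoglobulin, reasoning that a virus lacking its envelopment protein must be naked. Even potent lots could then appear inert. The need for ORF3 depends on the producer cell. Release collapses in A549/D3 cells, whereas PLC/PRF/5 cells shed roughly wild-type quantities of particles whose membranes still exclude anti-capsid antibodies. This reference therefore requires the same detergent treatment as ordinary supernatant virus.

Bring clarified fluid to 1% sodium deoxycholate by adding one part of a 10% (w/v) solution in water to nine parts of fluid. Prepare a parallel portion without detergent. After 2 hours at 37°C, spin in a 50 kDa polyethersulfone concentrator for 10 minutes at about 3,300 × g and collect what is retained. Carry virus-free medium through the same process, adding buffer exchanges if it injures the readout cells.

Next, titrate the treated material by focus formation. The stated genome concentration is a poor guide, as the mutant needs several times more copies per focus than wild type. A reasonable pilot exposes about 100 focus-forming units to fourfold antibody dilutions for 1 hour at 37°C before plating.

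Known positive and negative sera come first, tested against both portions. A dose response confined to treated virus reveals shielding, while infection across the whole positive series suggests incomplete stripping. For physical confirmation, run both portions on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C and assay each fraction for RNA. Look for a shift toward higher density, roughly from 1.17 to 1.24 g/mL.

Finally, test the lots from equal IgG concentrations and report the reciprocal dilution that halves the foci. The procedure rests on limited work with animal sera, so verify it with one ELISA-positive lot. The results compare anti-capsid activity without establishing clinical protection.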